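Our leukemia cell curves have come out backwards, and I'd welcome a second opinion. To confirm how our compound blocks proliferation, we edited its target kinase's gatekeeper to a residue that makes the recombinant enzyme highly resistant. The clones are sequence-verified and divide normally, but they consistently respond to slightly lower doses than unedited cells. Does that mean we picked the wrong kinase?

Normal growth can hide a gatekeeper mutant that works at half strength, apparently because another kinase takes up the load. A compound hitting that helper can then look more potent, so your target remains possible.

Quantify how well equal amounts of both enzymes phosphorylate a separate substrate without drug. Then titrate two more compounds on edited and unedited cells: a selective blocker of the suspected helper, and a helper-sparing target inhibitor that your mutant enzyme resists. If only the blocker shares the backwards shift, suspect compensation, although that wouldn't prove your target. This mechanism is sparsely documented, so check that restoring full activity abolishes the shift.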